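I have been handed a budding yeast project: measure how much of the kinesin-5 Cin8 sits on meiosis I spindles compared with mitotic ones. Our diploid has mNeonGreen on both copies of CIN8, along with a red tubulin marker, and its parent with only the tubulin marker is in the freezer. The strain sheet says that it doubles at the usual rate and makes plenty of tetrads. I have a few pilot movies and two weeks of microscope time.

Before measuring brightness, I need to know whether this fusion works in meiosis I. Tetrads cannot tell me, since faulty spindles often finish dividing. In fission yeast, tagged motors can pass growth, mitosis and spore checks yet behave like partial mutants in meiosis I. That does not establish the same for budding yeast, so I will test it against the parent.

1. I will write down what a shortage of Cin8 looks like, including delayed pole separation and short or collapsing spindles. Each gets scored from the images, because length traces can miss abnormal shapes.
2. I will film both strains in rich-medium mitosis, in mitosis under conditions as close to sporulation as still permit budding, and in meiosis I. The middle condition helps distinguish nutrition from division type. The untagged meiosis matters most, so I will book that first.
3. I will collect a stack each minute for three to four hours, extending this if needed to reach spindle breakdown. Stopping at metaphase would hide late trouble.
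4. I will split each length trace into assembly, metaphase plateau and anaphase elongation, then compare duration, length, velocity and defect frequency within each. A defect counts against the tag only if it exceeds the parent's rate under identical conditions. About 20 cells per group should expose large shifts, although zero defects in n cells still allows a rate near 3/n, or 15% here.
5. I will measure Cin8 only in a phase where the strains agree. On sum projections, I will integrate the background-subtracted green line scan and divide by the corresponding tubulin signal, so that extra microtubules do not masquerade as extra loading.

Any claim about an altered phase will need support from untagged cells or a second tag. My write-up will also say that a partly working fusion may not accumulate at native levels.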